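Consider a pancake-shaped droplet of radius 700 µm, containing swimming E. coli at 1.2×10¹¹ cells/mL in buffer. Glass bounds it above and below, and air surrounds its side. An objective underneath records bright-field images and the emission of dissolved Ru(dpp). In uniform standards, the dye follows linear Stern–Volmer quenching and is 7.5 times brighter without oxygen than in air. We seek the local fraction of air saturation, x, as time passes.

Quenching alone gives an air-normalised signal F = F₀/[1 + (F₀ − 1)x], with F₀ = 7.5. Inverting yields x = (F₀/F − 1)/(F₀ − 1).

However, balancing diffusive supply, D·c_sat/L², against per-cell uptake times density, k·n, gives a penetration length L = √(D·c_sat/(k·n)), here about 250 µm. Deep inside, cells therefore become anoxic, stop and sediment. Their layer multiplies the signal by an unknown factor T below one, so the inversion returns

x_apparent = x/T + (1/T − 1)/(F₀ − 1).

If T were one half, true zero would read as about 15% of saturation. That value is illustrative, as the actual attenuation has not been quantified. Neither uniform standards nor depth-averaged transmission reliably supplies T, leaving one equation with two unknowns.

We must therefore divide the droplet using independent information. Where cells swim, they stay vertically mixed, T is near one, and the inversion applies. Where bright field shows a dense core, confirmed immotile at high magnification, we mask the signal and infer x = 0. Since the boundary moves, we locate it in every frame. As a check, the shell solution should approach zero there.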